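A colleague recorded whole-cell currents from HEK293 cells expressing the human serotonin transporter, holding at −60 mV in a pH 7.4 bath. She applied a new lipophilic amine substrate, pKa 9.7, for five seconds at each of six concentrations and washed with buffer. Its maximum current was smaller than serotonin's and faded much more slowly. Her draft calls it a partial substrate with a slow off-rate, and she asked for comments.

Most people would fit the washout and call that release. However, such amines enter cells as neutral bases, inhibit from inside, then leak out and reactivate the transporter. That could explain both observations.

She should collect the main dataset, serotonin included, at external pH 5.5 with 10 mM MES, keeping the pipette at pH 7.2. This cuts the neutral fraction about 80-fold. After checking that serotonin's Km shifts only modestly, she should normalize to 10 µM serotonin in each cell and fit I = Imax·C/(Km + C).

Even then, decay in buffer can mislead. She should apply five to ten times Km and switch directly into 100 µM cocaine at pH 5.5, within 100 ms, to prevent rebinding. Serotonin needs identical treatment, with single exponentials fitted to both. The entire difference may vanish, leaving neither off-rate resolved. Only persistent slowness supports slow release or a slow conformational step.

The evidence covers few compounds and labs report mixed results, so she should repeat with tenfold more substrate. Further slowing suggests residual permeation.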